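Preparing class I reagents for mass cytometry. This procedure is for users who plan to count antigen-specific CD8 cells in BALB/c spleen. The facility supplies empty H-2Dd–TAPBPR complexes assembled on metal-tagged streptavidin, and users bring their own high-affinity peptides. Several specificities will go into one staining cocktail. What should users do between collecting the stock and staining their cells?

1. Load peptide overnight. One hour leaves chaperone attached despite exhaustive washing, and half-maximal staining takes over twice as much tetramer. That is known for one peptide, so verify yours.
2. Block with biotin and wash each specificity separately, since TAPBPR can now be removed.
3. Confirm by SDS-PAGE, beside a no-peptide control, that its band is gone.
4. Offer a sample another high-affinity peptide, because TAPBPR catalyses exchange. The sample should not stain that peptide's T cells.

Make the cocktail only when both checks pass.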